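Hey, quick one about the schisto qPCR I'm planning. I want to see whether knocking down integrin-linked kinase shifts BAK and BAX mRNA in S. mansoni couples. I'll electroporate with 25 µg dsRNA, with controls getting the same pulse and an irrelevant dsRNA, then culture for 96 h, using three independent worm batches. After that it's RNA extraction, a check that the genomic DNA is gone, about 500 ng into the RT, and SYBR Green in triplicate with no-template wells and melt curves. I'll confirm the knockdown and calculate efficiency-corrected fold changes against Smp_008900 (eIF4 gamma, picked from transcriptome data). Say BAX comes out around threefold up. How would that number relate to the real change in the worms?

We're measuring BAX divided by eIF4 gamma, so let's start with the denominator. Could the treatment move it? Electroporation and dsRNA might, but both groups get the same pulse, a dsRNA and 96 hours of culture, so those effects largely cancel. To invent our result, losing integrin-linked kinase would itself have to cut the reference by two thirds across whole couples. That's unlikely for a core translation factor in viable worms. With equal RNA going into the RT, we'd also see its Cq arrive roughly 1.6 cycles later. A more plausible 20% drift would put the real change at about 2.4 to 3.6-fold, which tells the same story.

Next, what are we averaging over? We're extracting both sexes and all their tissues together, so a response confined to the gonads could be much larger locally. That limits where we can place the effect, but it doesn't make the overall number wrong.

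So, with knockdown confirmed and the reference Cq steady, we can read your result as a real, roughly threefold rise in BAX mRNA abundance in whole couples at 96 hours, relative to the irrelevant dsRNA control. The plan is sound as it stands.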